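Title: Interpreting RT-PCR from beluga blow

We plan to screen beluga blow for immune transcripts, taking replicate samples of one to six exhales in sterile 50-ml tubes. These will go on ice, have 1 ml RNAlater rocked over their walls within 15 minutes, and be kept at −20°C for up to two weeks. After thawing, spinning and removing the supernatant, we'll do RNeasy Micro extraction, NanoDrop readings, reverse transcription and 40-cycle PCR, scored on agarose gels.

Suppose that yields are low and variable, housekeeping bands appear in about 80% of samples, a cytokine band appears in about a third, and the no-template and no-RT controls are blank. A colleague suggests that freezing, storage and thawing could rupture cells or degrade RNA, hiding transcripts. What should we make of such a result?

The important detail is that the samples are chilled and in RNAlater within 15 minutes, before they are ever frozen. RNAlater is a concentrated salt solution that quickly penetrates a thin film of cells and precipitates their proteins, including RNases. It protects RNA for roughly a month in a refrigerator and much longer at −20°C.

For your colleague's suggestion to matter, the preservative would have to be heavily diluted or fail to reach the cells. A few exhales should leave only something like tens of microlitres of fluid, against 1 ml of RNAlater rocked over the walls. Two weeks of storage and one thaw are well within its normal use, and short PCR targets tolerate moderate fragmentation anyway. Storage damage is therefore an unlikely explanation, and there is no reason to change that step.

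Low, variable yields are what you should expect from blow, which carries few cells, in numbers that depend on the force and number of exhales and how well the tube catches them.

The result would mean that the screen works. About 80% of samples contain amplifiable RNA, and the cytokine transcript is detectable in about a third, with the blank controls arguing against reagent contamination and genomic DNA. Treat samples without a housekeeping band as uninformative, and score those with a housekeeping band but no cytokine band as "not detected", as in any endpoint screen.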